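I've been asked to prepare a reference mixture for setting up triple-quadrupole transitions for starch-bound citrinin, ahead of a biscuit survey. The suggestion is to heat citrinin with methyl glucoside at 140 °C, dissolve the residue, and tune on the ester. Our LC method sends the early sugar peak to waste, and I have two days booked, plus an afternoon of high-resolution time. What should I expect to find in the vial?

Fouling the source with sugar would be the usual fear, but the divert to waste takes care of it.

I'm less comfortable about building a detector's settings on one material and then using them on another. A targeted method sees only what it was told to see. If the imitation makes different products, or none, that mistake is carried silently into every later sample.

My imitation of starch would be methyl glucoside. It has served for other mycotoxins, but with citrinin it uses up the toxin and leaves traces of recognisable conjugates at best. I couldn't have deduced that, and it has no known explanation. So I expect depleted citrinin and almost nothing to tune on. If I fell back on the calculated ester mass, the biscuits could all look free of bound toxin whatever they contained.

I'll make the reference from starch instead. I'll dry 200 µg citrinin onto 100 mg soluble starch overnight and heat it uncapped for an hour at 140 °C. Then I'll add 2 mL water and 100 µL heat-stable α-amylase and digest at 95 °C for 30 minutes, treating starch alone and citrinin alone likewise. The intact ester is too faint to be useful, so my high-resolution afternoon goes to finding m/z 369.154, the glucose conjugate after loss of water and CO₂. I'll check that it elutes before citrinin and gives the 207.102 fragment, and develop the transitions from that precursor.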